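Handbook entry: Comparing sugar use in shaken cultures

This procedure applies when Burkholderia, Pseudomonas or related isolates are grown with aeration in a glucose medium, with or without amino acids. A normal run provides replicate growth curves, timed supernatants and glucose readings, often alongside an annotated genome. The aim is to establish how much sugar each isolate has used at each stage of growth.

1. Keep uninoculated medium and sample through stationary phase, closely around glucose depletion, because cells can release gluconate and consume it later.
2. Assay glucose, gluconate and 2-ketogluconate even if no glucose dehydrogenase is annotated. Some colony variants still leave most of their glucose in the medium as gluconate.
3. Add the three concentrations in mM to obtain S. Each compound has six carbons, so net carbon consumed is 6 × [S(0) − S(t)] mmol/L.
4. Judge rankings and exhaustion from S, because glucose loss alone counts conversion as consumption.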